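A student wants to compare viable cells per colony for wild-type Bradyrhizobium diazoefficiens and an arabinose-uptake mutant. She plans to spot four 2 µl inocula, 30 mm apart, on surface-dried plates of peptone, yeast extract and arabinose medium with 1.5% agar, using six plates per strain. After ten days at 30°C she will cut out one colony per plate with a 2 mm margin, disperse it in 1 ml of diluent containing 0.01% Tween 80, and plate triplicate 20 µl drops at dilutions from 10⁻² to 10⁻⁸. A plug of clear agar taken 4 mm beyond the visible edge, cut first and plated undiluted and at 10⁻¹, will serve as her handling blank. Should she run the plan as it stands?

A drop count registers each particle able to found a colony, so a clump scores the same as a single cell. That could matter because Bradyrhizobium makes exopolysaccharide, and a mutant with restricted sugar uptake may make a different amount. Unequal dispersal could then mimic a difference in viable cells. Mixing in dilute Tween is a reasonable way to break up such colonies, however, and nothing stated suggests it will fail, so this warrants only a quick look at the suspensions.

Growth from the blank could reflect either handling contamination or cells that had travelled invisibly beyond the colony edge. Such travel would also mean that the 2 mm margin missed part of the population. The species is motile, but swimming and swarming need soft or wet agar, and surface-dried 1.5% agar should keep it in place. Cutting the blank first also prevents carryover from the colony, so both the blank and the margin are sound.

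Poor growth of the mutant on this medium would be part of the result, and peptone and yeast extract should still supply enough carbon to give a harvestable colony. Neighbouring spots may share nutrients over ten days, but the layout is identical for both strains, and taking one colony per plate gives six independent plates for each.

The dilutions are also adequate. Assuming a colony holds 10⁹ viable cells, a 20 µl drop at 10⁻⁶ would give about 20 colonies, and the series accommodates totals a hundredfold higher or far lower. Tween 80 at 0.01% is unlikely to affect viability.

She should run the plan as it stands, and confidence in that is high. While diluting, she can inspect one suspension of each strain by phase contrast to confirm that both consist mostly of single cells.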